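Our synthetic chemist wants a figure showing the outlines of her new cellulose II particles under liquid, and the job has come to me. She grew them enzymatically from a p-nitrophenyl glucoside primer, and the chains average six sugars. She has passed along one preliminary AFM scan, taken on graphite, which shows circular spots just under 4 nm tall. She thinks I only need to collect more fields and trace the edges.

This material can have nearly the same height on two supports while looking entirely different. Graphite gives soft, round features that the tip follows badly, whereas mica gives rigid sheets, so her plausible height cannot justify tracing those spots. I will start again on freshly cleaved mica, drying 60 µL of a 4 mg/mL suspension on 1 cm² for 16 hours, then rinsing and rehydrating in acetate buffer. I will trace isolated sheets that survive rescanning. The caption will mention the mica and the drying, because neither is known to leave shapes unchanged.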